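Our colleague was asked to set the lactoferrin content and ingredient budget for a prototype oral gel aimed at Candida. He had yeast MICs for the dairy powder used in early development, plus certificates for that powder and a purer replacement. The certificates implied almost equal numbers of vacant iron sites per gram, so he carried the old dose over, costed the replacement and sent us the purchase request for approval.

Certificate figures like these come from a protein purity assay and an iron measurement, and neither necessarily reveals minor lactoferrin fragments. An MIC reflects everything in the powder, including fragments that may be far more antifungal than the whole protein. If the old material contains them and the replacement does not, his dose and budget could be about 8- to 16-fold too low. Ordering an iron-stripped grade would probably not rescue them.

We recommend holding the purchase while he examines samples of both by SDS-PAGE, at 2 and 100 μg per lane, with MALDI-TOF confirmation. He should then split each into untreated, iron-depleted and iron-loaded portions, remeasure protein and iron, and determine all MICs side by side up to 1,024 μg/ml. Differences within a product show what iron does, while differences between depleted products show what changing supplier does.

The costing should start from the replacement's own MIC as supplied. The expected gap comes from very few products in defined media, so he must also confirm the dose in the gel itself.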